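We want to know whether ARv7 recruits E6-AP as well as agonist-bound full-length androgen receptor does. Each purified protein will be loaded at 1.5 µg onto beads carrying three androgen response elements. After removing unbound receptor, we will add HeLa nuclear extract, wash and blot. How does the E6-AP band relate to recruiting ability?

The band reflects background plus retained receptor multiplied by E6-AP captured per receptor. Reading it as recruiting ability assumes that 1.5 µg suits both proteins. Yet ARv7 recovers less coactivator at about four times its best input, for unknown reasons, even with unbound receptor removed. Agonist-bound full-length receptor shows no decline up to about 2 µg. A faint band therefore fits either weak recruitment or overloading, and varying the input exposes overloading. This gives a workable rule, though not one shown to beat matched loading. Titrate each isoform through the entire pulldown, and use each one's best input for E6-AP recovery.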